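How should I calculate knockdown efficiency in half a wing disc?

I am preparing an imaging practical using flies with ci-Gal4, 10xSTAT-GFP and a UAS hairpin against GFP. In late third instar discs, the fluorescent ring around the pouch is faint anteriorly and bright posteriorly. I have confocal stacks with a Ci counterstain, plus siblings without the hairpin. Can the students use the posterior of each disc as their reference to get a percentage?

Yes, the posterior is a sound reference here.

It becomes misleading when an anterior hairpin targets the pathway itself, through stat92E or domeless. JAK/STAT limits production of its own ligand, Unpaired, so those knockdowns send extra ligand into the posterior. Signalling there climbs above normal and can even redirect cells towards wing fate. People who need local pathway inhibition therefore prefer a truncated Domeless that holds on to the ligand.

Your hairpin targets GFP. It removes the readout while leaving the receptor, Stat92E and the regulation of Unpaired intact, so there is no reason to expect surplus ligand. The students can follow the ordinary procedure.

1. Choose undamaged discs of similar age, imaged with the same settings and without saturated pixels.

2. Project a comparable depth of each stack, using the same projection method throughout.

3. Draw anterior and posterior hinge regions from the Ci channel and the folds. Drawing around visible GFP would leave out the most strongly silenced cells.

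4. Measure mean GFP intensity in each region and subtract background, ideally estimated from tissue carrying no GFP.

5. Calculate R = anterior intensity / posterior intensity for every disc. This cancels brightness differences that affect the whole specimen.

6. Average R across the siblings without the hairpin to obtain R0. The two portions of the ring need not be equally bright to begin with.

7. Calculate percentage knockdown as 100 × (1 − R/R0) for each hairpin disc. Plot the individual values with their mean and spread, averaging any two discs from the same larva first.

Have the students label the result as a reduction in GFP fluorescence. It tells them how effectively the hairpin depleted the reporter protein, and the dim cells should still have their normal JAK/STAT activity.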